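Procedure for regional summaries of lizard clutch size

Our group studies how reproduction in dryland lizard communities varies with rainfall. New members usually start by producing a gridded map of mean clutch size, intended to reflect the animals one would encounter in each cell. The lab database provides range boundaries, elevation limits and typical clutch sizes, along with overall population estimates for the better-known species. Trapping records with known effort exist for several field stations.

The customary move is to weight each lizard by population divided by range area. Its flaw is that density varies enormously within a range, so the heaviest weights often land on species that are locally uncommon.

1. List each equal-area cell's species from elevation-trimmed ranges. Include poorly known lizards, because the calculation needs no population estimate.
2. Log-transform clutch sizes if they are skewed, so that a few prolific species do not control the result.
3. Add the values and divide by the number of species. This step matters most. When commonness is nearly unrelated to clutch size, an unweighted mean approximates the mean over individuals without importing errors from guessed densities.
4. Correlate log abundance with the trait at each station, because a strong correlation signals bias in step 3.
5. Reserve distant stations and regress mapped means on Σnt/Σn, where n is catch per unit effort and t is the trait. Record slope as well as R², since gradients tend to flatten.
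6. Accept density weights only if they validate better on the same species. Our default is borrowed from winter birds and needs this check in reptiles.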